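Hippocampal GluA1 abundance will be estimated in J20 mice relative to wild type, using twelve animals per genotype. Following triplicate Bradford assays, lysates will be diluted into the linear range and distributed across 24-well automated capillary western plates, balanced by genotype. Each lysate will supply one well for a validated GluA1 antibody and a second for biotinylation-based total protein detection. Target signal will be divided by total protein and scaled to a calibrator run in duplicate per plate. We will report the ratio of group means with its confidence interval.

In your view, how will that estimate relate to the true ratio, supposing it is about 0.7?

I'm looking for something that would affect J20 and wild-type lysates differently, since any factor common to both drops out of a ratio of means.

My first thought is the denominator. J20 mice overexpress mutant APP and can develop gliosis and amyloid deposits, so their total protein isn't identical in composition to wild type. But to turn a true 0.7 into 0.6, the total protein signal per amount of tissue would have to rise by about 17%. APP and glial markers are small fractions of hippocampal protein, and biotinylation samples a great many proteins, so I'd expect a shift of a few percent at most. The result is GluA1 per unit protein, which is the usual meaning of abundance here.

Next, target and total protein are read in separate capillaries, so a pipetting or injection error in one won't cancel against the other. That adds scatter, roughly 10 to 15% per animal, but it has no reason to follow genotype, and the small bias from dividing by a noisy denominator is shared by both groups. Likewise, an error in a plate's calibrator rescales every sample on that plate together. With genotypes balanced across plates, it largely cancels.

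Finally, I consider signal compression, which wouldn't cancel, because it would trim the stronger wild-type signal more and pull the ratio towards 1. However, the lysates are diluted into the linear range after protein assay, and the groups differ only about 1.4-fold, so I have no reason to expect appreciable saturation.

I therefore expect the estimate to land close to the true 0.7, with no material bias in either direction. If overall variation between animals is roughly 20%, twelve per genotype would give a 95% confidence interval of about 0.6 to 0.83. I would run the plan as described and read such a result as about 30% less hippocampal GluA1 in J20 mice.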